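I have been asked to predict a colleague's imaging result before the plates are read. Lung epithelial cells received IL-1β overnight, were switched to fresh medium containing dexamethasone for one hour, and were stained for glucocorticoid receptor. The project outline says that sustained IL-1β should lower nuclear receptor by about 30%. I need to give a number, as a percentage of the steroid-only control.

The fresh medium contains no IL-1β. Before borrowing that 30%, I should write out what each phase contains, because "sustained" can mean cytokine both before and during the steroid. That is the schedule on which I would expect such a drop. Inhibition apparently needs ongoing signaling as well as priming, and slow onset does not guarantee slow recovery. I will therefore predict about 100% of control. Evidence on washout is limited, and a small deficit could remain. I will suggest a parallel arm with IL-1β added back, where I expect about 70%.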